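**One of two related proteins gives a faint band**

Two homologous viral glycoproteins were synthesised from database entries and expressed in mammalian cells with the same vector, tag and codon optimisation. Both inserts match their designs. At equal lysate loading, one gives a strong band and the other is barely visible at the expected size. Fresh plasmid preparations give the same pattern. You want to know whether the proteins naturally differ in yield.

**Possible cause.** The database protein may be wrong. Synthesis reproduces its errors, and insert verification cannot detect them. A small in-frame error leaves a convincing full-length protein, since five changed residues in 700 still give over 99% identity. Heavier loading will not repair it.

The original RefSeq rhesus lymphocryptovirus gH is a known example. Three extra bases near codon 614 add one residue and alter several others, removing a cysteine and introducing a proline. Expression is severely impaired, so use the resequenced version of this gene.

**What to do.** Independent confirmation matters most.

1. Find the submission from which each reference was copied, and count the two records as one source.
2. Obtain a separately determined sequence, ideally of the same strain. If there is none, sequence the gene from source DNA.
3. Align both translations with several homologues and examine every disagreement.
4. Look especially for clustered mismatches next to a gap, missing conserved cysteines and new prolines. Read the native DNA there, because neighbouring insertions or deletions can shift the frame and then restore it.
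5. Choose the version backed by independent reads and conservation, and rebuild if needed.
6. Express the original, the revision and the comparison homologue in the same vector, with the same tag and appropriate partner subunits.
7. Load equal total protein with a dilution series. Compare unsaturated signals after normalising to total protein.

**Interpretation.** If replacing only the disputed segment restores expression, that segment explains the deficit. If the sequences agree or replacement fails, examine transfection, partner expression, solubility and real biological differences.

**Limits.** The evidence concerns one gene and supplies no fold change, so measure your own. Assembly error is suspected, and misfolding through a lost disulfide is untested. Most other genes in that genome appear sound, and a corrected protein may still express differently from its homologue.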